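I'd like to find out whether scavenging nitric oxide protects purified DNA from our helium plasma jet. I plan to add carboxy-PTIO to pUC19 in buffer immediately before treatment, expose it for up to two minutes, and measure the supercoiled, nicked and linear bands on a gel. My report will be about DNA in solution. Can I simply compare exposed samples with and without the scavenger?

Yes, that comparison suits your question.

It breaks down when applying the scavenger causes damage of its own. That happens in agarose-embedded human lymphocytes, where 30 minutes at 37 °C with carboxy-PTIO from a 1 mM distilled-water stock gives around 60% comet damage regardless of plasma. Labs get differing results, including no harm or reduced damage in other cells and assays, so anyone using cells should check a matched, unexposed, scavenger-only sample. Without a clean one, the species' role in cells stays undetermined.

You, however, are adding it to plasmid just before exposure and drawing conclusions only about naked DNA. In that setting, about 0.1 mM protects almost completely against cold plasma.

Keep the DNA concentration, volume, solvent and nozzle distance equal across samples, and include your normal zero-time lanes. For each lane, divide the supercoiled signal by the sum of all three bands, then plot that fraction against exposure time. If more supercoiled DNA survives with carboxy-PTIO, report that it protects the plasmid.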